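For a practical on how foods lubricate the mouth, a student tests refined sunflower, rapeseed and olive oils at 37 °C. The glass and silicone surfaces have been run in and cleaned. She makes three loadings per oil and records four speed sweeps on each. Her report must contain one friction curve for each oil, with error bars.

Most people would begin by averaging each loading's four sweeps.

Question 1. When would that mislead?

It can mislead with emulsions, where rubbing may break droplets and leave a friction-lowering fat layer. Initial sweeps on fresh portions then represent the food best.

Question 2. Does that concern apply here?

It does not. Each oil is a single liquid phase with no emulsion to break, and the surfaces were run in beforehand.

Question 3. What should she report?

She should average all four sweeps per loading, then give the mean and standard deviation of the three loadings at each speed.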